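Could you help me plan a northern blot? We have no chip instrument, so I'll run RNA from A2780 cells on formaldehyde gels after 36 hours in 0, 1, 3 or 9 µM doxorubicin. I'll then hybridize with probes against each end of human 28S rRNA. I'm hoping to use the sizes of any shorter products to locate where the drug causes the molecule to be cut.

Build a Mycoplasma PCR into the harvest, because infection changes the fragments whichever way you separate them. Under doxorubicin, uninfected A2780 cells produce a smear, and infected cells produce a handful of sharp bands. Your probes may show that a fragment comes from host 28S, but they can't show that it would form without infection.

1. Reserve material from the cultures you lyse, and run the PCR with positive and negative controls before blotting.
2. If it is positive, start over with never-infected cells or with antibiotic-cured cells that test negative afterwards. Either eliminates the discrete pattern while preserving the diffuse drug response.
3. Process known-intact RNA with your samples and load a ladder. If either smears, correct the handling or gel and repeat.
4. Image whole lanes. A haze that increases with dose beside an intact untreated lane points to the drug, so don't subtract it as background.
5. If the clean cultures give sharp, treatment-dependent products, go on to map them. If they give only a smear, report diffuse degradation and assign no cut sites.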